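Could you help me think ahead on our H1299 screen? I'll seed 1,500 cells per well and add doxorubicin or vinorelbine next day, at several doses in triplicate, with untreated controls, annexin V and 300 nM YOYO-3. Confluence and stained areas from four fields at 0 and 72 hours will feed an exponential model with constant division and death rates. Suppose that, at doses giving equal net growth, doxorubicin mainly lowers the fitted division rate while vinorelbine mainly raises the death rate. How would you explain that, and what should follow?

Net growth is division minus death, so two drugs can leave the same amount of living culture by different routes. Doxorubicin poisons topoisomerase II and activates DNA damage checkpoints. H1299 cells lack p53 but can still arrest in G2, and they can remain alive there for days. Vinorelbine disrupts the spindle, and cells held in mitosis often die there or after an abnormal exit. Your pattern fits those mechanisms.

Can just two time points separate the rates? With confluence alone they could not, but you also measure dead material. The change in live area gives net growth, and the accumulated stained area gives death, so there are two measurements for two unknowns. At equal net growth, the higher fitted death rate essentially means that the vinorelbine wells contain more dead material.

You do lose the timing. If death starts after a day's lag, the model will spread it across all 72 hours, so the rates should be read as effective averages. That can shift their values, but it would not create the extra dead cells in the vinorelbine wells. To reverse the interpretation, doxorubicin would have to kill as many cells and have their remains disappear before imaging. That is unlikely to happen on a large enough scale here, since corpses generally persist in unwashed wells without phagocytes, and you have both a membrane marker and a DNA stain to detect them.

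I would conclude that, at these doses and over three days, doxorubicin is mainly cytostatic and vinorelbine is mainly cytotoxic. Doxorubicin should leave a largely living, slowly dividing population, while vinorelbine should leave a similar live area with considerably more dead cells. Go ahead with the endpoint screen, and report both rates against dose, because net growth alone would make these two responses look the same.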